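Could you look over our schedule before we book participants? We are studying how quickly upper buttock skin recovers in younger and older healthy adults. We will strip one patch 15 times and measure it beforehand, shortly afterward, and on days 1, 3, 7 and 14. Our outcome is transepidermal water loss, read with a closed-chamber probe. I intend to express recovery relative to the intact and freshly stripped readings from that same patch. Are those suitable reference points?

Yes, keep them. A fresh wound makes a poor reference when you are sequencing its bacteria. At this site, about 15 strips leave bacterial DNA undetectable, so microbiome work needs a shallower baseline, plus separate patches in case swabbing disturbs the community. Reports on that are mixed, so check the depth by qPCR if you ever add swabs.

Your outcome is water loss, which rises as the barrier is removed. The freshly stripped reading is a real measure of the injury, and the probe removes no skin, so you can revisit the patch.

1. Let participants rest with the site uncovered for about 20 minutes at a steady temperature and humidity.
2. Measure the intact patch, strip it, and measure again after a fixed short interval, confirming a clear rise.
3. Repeat at the marked spot on each visit under the same conditions.
4. Calculate percent recovery as 100 × (stripped reading − follow-up reading) / (stripped reading − intact reading).

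Then compare the age groups' curves, allowing for repeated measurements within each person.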